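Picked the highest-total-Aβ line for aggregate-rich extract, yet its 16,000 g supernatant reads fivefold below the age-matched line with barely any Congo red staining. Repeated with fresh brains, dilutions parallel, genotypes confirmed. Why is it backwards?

The result is probably real, because total Aβ and aggregates in a supernatant measure different pools. In a line with heavy, Congo red-positive deposition, most Aβ is in compact fibrils that pellet at 16,000 g, and those plaques may also sequester smaller species. A line with little Congo red staining can still have abundant diffuse deposits, which probably disperse during homogenisation into large aggregates that stay suspended. Plaque compactness can therefore matter more than total Aβ at this spin. Your repeats, parallel dilutions and genotyping make a preparation mishap, hook effect or mix-up unlikely.

The quickest check is a mass balance. Take equal tissue equivalents of whole homogenate, supernatant and pellet from each line, denature in 5 M guanidine, and dilute at least fiftyfold for a total Aβ ELISA, matching the guanidine in the standards. I'd expect nearly all the Aβ in your high-total line to be in the pellet. Aβ immunostaining beside Congo red on adjacent sections will show whether the other line has diffuse deposits. Use an N-terminal antibody such as 3D6, since protofibril-selective ones can miss them.

The second possibility is that the assay recognises the two lines' aggregates differently. Mutations within Aβ, N-terminal truncation and aggregate size can all change the signal without spoiling parallelism. Suspect this if the denatured supernatants contain similar amounts of Aβ despite the fivefold gap, although differing monomer content could also explain that. Check the antibody epitopes against each line's mutations, then try another antibody pair or compare the high molecular weight fractions after size exclusion.

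For an aggregate-rich extract, I'd switch to the low-Congo-red line and choose animals by supernatant signal. Keep the buffer ratio, homogenisation and spin fixed, avoid further clarification, and mix while dispensing a pooled batch into single-use, low-binding tubes for −80°C. Check that first and last aliquots agree and that signal survives freezing. Spin a test aliquot from each line at 100,000 g for an hour first, since much of the signal may sediment and the ranking can reverse. If you need aggregates that stay soluble at that force, your original line may be the better source. If you must use the original line for bulk aggregates, sonicating the washed pellet and clarifying again should release material, but treat it as plaque-derived fibril fragments.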